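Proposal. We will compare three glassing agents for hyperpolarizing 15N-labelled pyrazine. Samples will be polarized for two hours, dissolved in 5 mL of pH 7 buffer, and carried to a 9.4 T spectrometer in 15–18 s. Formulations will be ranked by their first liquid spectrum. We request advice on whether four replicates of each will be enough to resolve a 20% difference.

Review. The replicate count depends on how much signal survives, because solvent-exposed ring nitrogens will pass through a weak field for a variable time. Relaxation there can be very fast, even well above the pKa, with proton exchange the likely but unconfirmed reason.

Should pyrazine's lifetime fall to 2.5 s, the signals would be tiny, and a 3 s difference in arrival would change them threefold. The ranking could then reflect walking speed, and four replicates would be useless.

I raise this because ring-15N nicotinamide can behave so. It survives in ordinary water at pH 12–13, unaided by a protective additive or transfer magnet, and its lifetime continues to increase far above its pKa. D2O does not repair neutral transfer, and can depress T1 and polarization in base. Findings differ among laboratories, and pyrazine may differ too.

Please first test one glass at pH 7, 9, 11 and 13 with a fixed delay, checking pH after dissolution. Repeat the condition with the best survival, and calculate the replicate number from its scatter.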